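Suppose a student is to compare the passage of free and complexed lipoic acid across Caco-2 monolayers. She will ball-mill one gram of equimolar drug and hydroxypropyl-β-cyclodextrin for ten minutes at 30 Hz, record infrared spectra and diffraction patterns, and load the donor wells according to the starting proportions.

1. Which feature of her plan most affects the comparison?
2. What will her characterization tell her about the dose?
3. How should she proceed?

1. She is calculating doses from what enters the mill. This treatment can leave the powder about one-third low in lipoic acid, making transport from the complex seem poorer. Whether the drug decomposes or clings to the equipment remains unresolved.
2. It will not establish the dose. Deficient powder shows a shifted carbonyl band and weak diffraction, much as a good complex does.
3. She should switch to spray-drying, which conserves virtually all the drug, and confirm content by HPLC on several fully dissolved portions before loading any wells.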